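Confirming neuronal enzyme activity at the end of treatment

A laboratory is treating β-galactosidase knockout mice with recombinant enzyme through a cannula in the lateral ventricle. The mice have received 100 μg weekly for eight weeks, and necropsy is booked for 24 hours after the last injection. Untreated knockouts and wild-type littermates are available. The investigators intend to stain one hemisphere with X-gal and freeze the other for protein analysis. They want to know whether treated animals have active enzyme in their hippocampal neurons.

Collect the brains at 24 hours, as booked. Next-day collection is risky after a single ventricular dose, because staining is then mainly perivascular and hippocampal neurons may need about 48 hours to become positive. These mice, however, have been dosed for eight weeks. Enzyme from the earlier injections has had ample time to reach neurons, so the result does not depend on the arrival of the last dose.

Next, check that earlier enzyme should persist between injections. The fraction of internalized activity remaining after time t is 2^(−t/H), where H is the intracellular half-life. With the fibroblast value of about nine days, a little over half remains after a week. The neuronal half-life may differ, so this is only a guide, but it suggests substantial carryover.

At necropsy, divide each brain and prepare one hemisphere for sectioning. Stain treated, untreated and wild-type sections together under identical conditions. The wild-type tissue shows the expected neuronal pattern, while the untreated knockout tissue defines background.

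Score the hippocampal neuronal layers, including CA3, separately from blood vessels. The latest injection may contribute staining around vessels, and this should not be counted as neuronal uptake. Staining above background within the neuronal layers answers the investigators' question.

Then run a Western blot on the frozen hemisphere, with the injected preparation in a neighboring lane. Lysosomal cleavage yields a mature form about 20 kDa smaller than the precursor, and with repeated dosing this form is detectable a day after the final injection. A predominantly mature band supports lysosomal delivery, although a homogenate cannot reveal which cells contain it.

Finally, report the findings as the outcome of the whole course of treatment. They cannot show how quickly any one dose reached neurons, but the investigators did not ask that, and no extra collection day is needed.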